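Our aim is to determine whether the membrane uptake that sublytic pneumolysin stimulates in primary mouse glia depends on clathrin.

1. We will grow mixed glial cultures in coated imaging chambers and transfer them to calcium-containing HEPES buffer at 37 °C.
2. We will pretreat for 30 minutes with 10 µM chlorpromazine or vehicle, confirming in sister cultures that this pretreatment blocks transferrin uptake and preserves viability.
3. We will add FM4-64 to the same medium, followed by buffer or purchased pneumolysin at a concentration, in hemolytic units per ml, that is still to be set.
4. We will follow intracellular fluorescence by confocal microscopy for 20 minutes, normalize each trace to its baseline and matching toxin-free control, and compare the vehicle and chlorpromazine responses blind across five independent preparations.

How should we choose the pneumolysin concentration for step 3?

A hemolytic unit describes what the toxin does to red cells, so I can't translate it directly into a sublytic dose for glia, which differ in accessible cholesterol and can repair their membranes. The readout makes this matter. FM4-64 reports endocytosis only while the plasma membrane keeps it out. If it enters through toxin pores, it can stain internal membranes and look like uptake.

My first thought is to titrate the toxin on untreated glia, but half the experimental cells will also contain chlorpromazine. That drug inserts into membranes and inhibits calmodulin, so it could change both pore formation and repair. If endocytosis helps clear pores, blocking it could itself make the cells leakier. A dose that is sublytic with vehicle might therefore let dye into the treated cells, masking a real fall in endocytosis and suggesting that clathrin is dispensable.

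Do the planned controls catch this? The sister cultures show that chlorpromazine works and is tolerated alone, and the matching toxin-free controls account for its effect on basal staining. Neither tests drug and toxin together. I am not worried about repair failing because of the buffer, since it is warm and contains calcium. Blinding and five preparations address observer bias and culture variation, although a leak caused by the combination would simply recur in all five.

I can't tell whether chlorpromazine will actually shift the threshold, but I am fairly sure that a titration without it would leave the main comparison ambiguous.

I would therefore run a twofold dilution series of your toxin lot on both vehicle and chlorpromazine pretreated glia, under the exact imaging conditions and for the full 20 minutes. Include an impermeant nuclear dye such as SYTOX Green, which is easier to separate from FM4-64 than propidium iodide is. Then use, in both arms, the highest concentration that keeps permeability at toxin-free levels in both while clearly stimulating FM4-64 uptake with vehicle.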